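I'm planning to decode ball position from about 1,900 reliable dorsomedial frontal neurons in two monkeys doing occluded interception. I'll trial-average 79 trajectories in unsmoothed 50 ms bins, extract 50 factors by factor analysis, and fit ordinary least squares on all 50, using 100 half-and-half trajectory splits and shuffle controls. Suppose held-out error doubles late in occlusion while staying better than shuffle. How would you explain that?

Factor analysis does more than compress the data, since it also returns axes that are arbitrary and need not be orthonormal. This could matter if factors were selected or penalised after rotation. Ordinary least squares on all 50, however, absorbs any invertible transformation into its weights and gives identical predictions. Rotation contributes nothing to the doubling.

Trial averaging removes noise, but it also blurs activity whose timing varies between trials and cancels random errors in the animal's estimate. Unsmoothed 50 ms bins add counting noise, although pooling about 1,900 neurons suppresses it strongly. To explain the result alone, such noise would have to grow substantially late in occlusion, which is unlikely unless trial counts or firing rates fall sharply.

Splitting by trajectory prevents leakage between neighbouring bins, but late bins may contain fewer trajectories or more widely spread positions. A doubling of that spread could double absolute error without any loss of relative accuracy. The existing shuffles address this when evaluated bin by bin, because their error would rise in proportion. Overfitting is a smaller concern, with roughly 40 training trajectories each supplying many bins.

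Provided the gap to shuffle narrows, the likeliest explanation is that position becomes less accurately available to a linear readout as time without visual input lengthens, while some information persists. This fits an internal estimate that drifts, or a code that shifts as interception approaches. The result does not distinguish those two, but training and testing within late occlusion would help, since recovered accuracy would favour a changed code.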